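"No product, so no activity" is a tempting verdict on yeast that expresses a plant enzyme and has spent a day with a herbicide. Yet the expected alcohol can be missing because oxidation has continued to an acid, probably helped by the long incubation. In general, evidence of an early step may not outlast the later ones.

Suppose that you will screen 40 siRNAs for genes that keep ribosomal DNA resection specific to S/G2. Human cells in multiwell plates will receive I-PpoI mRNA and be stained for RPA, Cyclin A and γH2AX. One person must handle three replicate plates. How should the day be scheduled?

The timetable depends on how long the evidence lasts.

| Role | Yeast | Screen |
|---|---|---|
| Trigger | Herbicide | mRNA |
| Early evidence | Alcohol | RPA mainly in S/G2 |
| What removes it | Further oxidation | G1 gaining RPA |
| False verdict | Inactive enzyme | Irrelevant gene |

The match has a limit. The acid still testifies to the enzyme's work, whereas two positive cell groups don't reveal which came first. Only earlier sampling recovers that.

The S/G2 restriction holds for about 2 hours. From about 4, even control G1 cells resect, possibly because cutting persists, so a 6-hour harvest could bury hits.

Stagger transfections so that every plate is fixed at 2 hours, and check that γH2AX is comparable between stages. Fit a control series at 0, 1, 2, 4 and 6 hours around them, and keep its late G1 signal out of hit calling.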